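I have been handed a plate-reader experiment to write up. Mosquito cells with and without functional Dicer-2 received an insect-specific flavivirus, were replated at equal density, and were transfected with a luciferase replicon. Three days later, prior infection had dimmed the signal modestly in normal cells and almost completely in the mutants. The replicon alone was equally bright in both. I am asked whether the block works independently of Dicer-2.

Dying cells also go dark. Without Dicer-2, this virus could injure cells after replating, masking loss of the real block. My replicon-only wells never met the virus, so they cannot reassure me.

I need virus-only wells followed through reading day by microscopy and MTT, with viability calculated within each line as 100 × infected signal / mock signal. Until both lines prove comparably healthy, I cannot call Dicer-2 dispensable. I will report its role as unresolved, with damage the leading untested explanation for the extra dimming.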